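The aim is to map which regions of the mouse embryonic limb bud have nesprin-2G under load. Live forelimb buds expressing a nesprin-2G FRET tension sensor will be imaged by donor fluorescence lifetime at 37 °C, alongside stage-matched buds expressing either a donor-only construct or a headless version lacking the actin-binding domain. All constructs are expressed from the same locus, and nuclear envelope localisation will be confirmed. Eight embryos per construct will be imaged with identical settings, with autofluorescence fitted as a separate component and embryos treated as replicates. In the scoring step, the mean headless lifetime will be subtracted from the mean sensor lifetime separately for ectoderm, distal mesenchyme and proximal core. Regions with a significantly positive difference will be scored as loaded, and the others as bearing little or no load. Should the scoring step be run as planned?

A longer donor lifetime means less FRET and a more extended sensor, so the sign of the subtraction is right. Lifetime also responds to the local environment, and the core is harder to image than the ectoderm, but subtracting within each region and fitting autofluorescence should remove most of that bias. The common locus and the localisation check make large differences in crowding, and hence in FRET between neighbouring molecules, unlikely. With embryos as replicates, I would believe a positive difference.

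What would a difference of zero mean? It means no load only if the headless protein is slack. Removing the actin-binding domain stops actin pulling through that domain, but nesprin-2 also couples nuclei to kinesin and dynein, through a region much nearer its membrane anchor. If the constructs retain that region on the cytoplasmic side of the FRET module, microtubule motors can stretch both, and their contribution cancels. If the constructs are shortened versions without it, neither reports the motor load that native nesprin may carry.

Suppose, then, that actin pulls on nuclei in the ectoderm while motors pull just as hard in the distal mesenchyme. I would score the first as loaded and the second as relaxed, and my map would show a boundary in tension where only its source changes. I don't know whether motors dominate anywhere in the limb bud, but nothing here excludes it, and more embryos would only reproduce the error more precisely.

Could I at least read the difference as actin's share of the load? That requires the deletion to remove actin's pull while leaving the module's conformation and other attachments unchanged, which the design never tests. Reasoning cannot give the direction of any offset. It is experimental evidence on this sensor, so far limited, that shows headless can have the longer lifetime in limb buds even while the sensor is loaded. That reverses the usual order, for reasons still unknown, and your rule would call such tissue unloaded.

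I would replace the scoring step with a comparison inside the full-length construct, treating buds with a Rho-kinase inhibitor or vehicle and mapping where relaxation shortens the lifetime. I would still examine headless in each region, both to see whether it lies above or below the sensor and to catch regional shifts shared by the two, which would suggest an artefact. Unless it is stable, lies below the sensor and is approached on relaxation, I would not subtract it.

Responding regions can be labelled as bearing actomyosin-dependent load. The others show no detected response, which leaves incomplete inhibition or pulling by microtubule motors open.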